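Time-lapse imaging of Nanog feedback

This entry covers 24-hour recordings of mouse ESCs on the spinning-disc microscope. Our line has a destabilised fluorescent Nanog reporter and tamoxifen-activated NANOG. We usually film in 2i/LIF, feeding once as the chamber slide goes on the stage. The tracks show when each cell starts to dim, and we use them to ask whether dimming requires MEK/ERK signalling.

1. Use serum/LIF with 1 µM PD0325901 alone for the decisive chambers. It keeps phosphorylated ERK (pERK) low for the whole film. In 2i, CHIR99021 lets pERK rebound from about hour 8 even without tamoxifen, compromising roughly two thirds of the frames.

2. Include serum/LIF with no inhibitor, 3 µM CHIR, and both drugs, plus our usual medium. Adapt for two passages so that baselines settle.

3. Lyse sister cultures at 1, 4, 8, 12, 16 and 24 hours, and blot pERK and total ERK with PD and 2i side by side. The rebound is not reported everywhere, so verify it in this line.

4. Film induced and vehicle chambers for each medium, because starting brightness differs. Confirm activation, since weak induction mimics lost feedback.

5. At 18 hours, compute 1 − (induced/uninduced) from background-subtracted medians. Use at least three biological replicates, as cells sharing a chamber are not independent.

6. Score dependence if dimming disappears with PD alone but remains where pERK returns, as expected for Nanog. Confirm with 2 µM SU5402 without CHIR, which blocks the pathway upstream.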